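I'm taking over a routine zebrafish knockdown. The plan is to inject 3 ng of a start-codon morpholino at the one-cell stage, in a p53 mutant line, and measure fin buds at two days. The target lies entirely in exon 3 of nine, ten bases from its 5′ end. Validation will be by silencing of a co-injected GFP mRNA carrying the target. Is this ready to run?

Everyone asks about p53-dependent cell death, but the mutant line deals with that. I'm less happy that the validation uses a stand-in which bypasses a stage that the real molecule goes through. A test like that is blind to whatever the reagent does during the missing stage.

The GFP message arrives ready made, whereas the native exon 3 has to be recognised and spliced in. A bound oligo might prevent this, probably by masking signals that the splicing machinery uses. The reporter would go dark regardless, and I'd describe a clean translation block while the fish might be making an altered message, or even a truncated protein.

Morpholinos inside internal exons can cause skipping, including those that cover the AUG. In human DMD, targets near an exon's 5′ end tend to skip more strongly, though for my gene that's only grounds for suspicion.

The plan needs RT-PCR before it's ready. I'll collect 3 ng embryos and control-injected siblings, and amplify from exon 2 to exon 4. Skipping should shorten the product by the length of exon 3. I'll look for retained introns too, particularly if we ever move the target across a junction, where about 12 paired bases can suffice in frogs. I'll include DNase treatment and a reaction without reverse transcriptase, sequence any new band, and measure the correctly spliced product against a reference transcript.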